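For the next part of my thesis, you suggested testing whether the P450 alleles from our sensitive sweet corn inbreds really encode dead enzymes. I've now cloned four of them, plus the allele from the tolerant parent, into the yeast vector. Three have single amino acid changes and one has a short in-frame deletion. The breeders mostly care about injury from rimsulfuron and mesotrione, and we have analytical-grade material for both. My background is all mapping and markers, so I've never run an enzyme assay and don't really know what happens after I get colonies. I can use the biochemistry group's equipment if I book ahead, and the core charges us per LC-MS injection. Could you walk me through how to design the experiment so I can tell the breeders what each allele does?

Compare product formation with the tolerant allele in microsomes (yeast membranes). Intact yeast can miss nicosulfuron turnover, probably through poor uptake, and its relative rimsulfuron might behave similarly.

1. Use a strain expressing plant P450 reductase, such as WAT11. Pilot tolerant versus empty vector and no-NADPH controls first, having the core find the metabolites. A blank only counts if the tolerant allele works on that herbicide. If it doesn't, try 24-hour whole-cell feeding (20 µM) alongside empty vector.
2. Grow three colonies per construct, including both controls. Assuming a GAL promoter, wash into 2% galactose and induce overnight.
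3. Bead-beat cold, clear at 10,000 g and pellet at 100,000 g (book the ultracentrifuge).
4. Incubate 250 µg protein, 200 µM herbicide and 1 mM NADPH in 100 µL of 50 mM Tris-HCl, pH 7.5, at 28 °C for 20 and 120 minutes.
5. Add equal acetonitrile, spin and freeze, since rimsulfuron breaks down spontaneously. Submit the 120-minute samples (36 injections), then earlier ones to rank active alleles.
6. Western blot, if tagged, to spot missing protein and correct for expression.

Report normal, reduced or undetectable activity per herbicide, and confirm by spraying the inbreds before advising breeders.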